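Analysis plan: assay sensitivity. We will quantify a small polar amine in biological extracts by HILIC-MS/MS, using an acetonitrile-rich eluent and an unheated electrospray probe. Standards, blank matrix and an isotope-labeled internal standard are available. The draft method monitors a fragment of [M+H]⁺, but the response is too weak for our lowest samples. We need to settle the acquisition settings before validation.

We will record on-column full scans at several nebulizing gas and LC flows, measuring both [M+H]⁺ and its acetonitrile adduct, 41 m/z units higher. Simply adding gas could backfire, because raising either flow can shift nearly all the signal into the adduct, even as total signal grows. If the adduct still dominates under strong drying, we will use it as the precursor for both analyte and internal standard. Quantification limits may fall severalfold. Because the supporting evidence is narrow, we will compare both precursors in low-level matrix spikes and keep the better one.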